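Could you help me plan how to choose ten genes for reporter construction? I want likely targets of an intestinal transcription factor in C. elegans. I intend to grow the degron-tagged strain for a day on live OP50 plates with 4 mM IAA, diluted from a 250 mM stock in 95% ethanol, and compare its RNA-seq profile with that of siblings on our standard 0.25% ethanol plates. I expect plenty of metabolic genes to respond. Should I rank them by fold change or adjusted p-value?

Fix the plates first, because either ranking could put hunger-responsive genes at the top. At about 4 mM, OP50 lawns grow less well on ethanol-dissolved IAA than on K-NAA, the water-dissolved potassium salt of naphthaleneacetic acid. A food difference repeated in every replicate can look just as convincing as a depletion effect. Your treated worms would also receive six times as much ethanol as their controls.

1. Start with 1 mM K-NAA. Keep a 250 mM solution in water at 4°C, and mix 4 mL into each liter of agar once it reaches about 50°C. Pour plain plates alongside.
2. Make 1 mM IAA plates for a pilot. Their control needs the stock's ethanol percentage multiplied by the dilution, or 95% × 1/250 = 0.38%. At 4 mM, it would need 1.52%.
3. Follow the factor's fluorescence in intestinal nuclei at 0, 30, 60 and 120 minutes. Subtract background and divide by the untreated mean. Increase the dose only if too much remains.
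4. Measure untreated animals with and without the TIR1 receptor. It can lower some targets unaided, which would shrink your fold changes.
5. Pilot the expression response on both auxins, with solvent controls and an untagged strain. They can produce different phenotypes for unknown reasons, and neither is reliably stronger, so a flat result on one is insufficient.
6. Should you need high-dose IAA, seed plain, ethanol-only and IAA plates identically and compare growth. For unequal lawns, try equal portions of concentrated bacteria first, and check that food really is comparable.
7. Sequence tagged and untagged animals, each with and without the chosen auxin.

Take your ten genes from those whose response is significantly greater in the tagged strain, ranked by the size of that extra response.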